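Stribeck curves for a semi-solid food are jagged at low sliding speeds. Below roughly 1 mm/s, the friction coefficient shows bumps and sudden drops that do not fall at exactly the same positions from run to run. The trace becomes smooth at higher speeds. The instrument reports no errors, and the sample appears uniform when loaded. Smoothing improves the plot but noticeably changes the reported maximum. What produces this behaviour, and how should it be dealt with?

The likeliest cause is stick-slip. At low speed there is little lubricating film, so the surfaces grip, load up elastically and release at irregular intervals. Faster sliding draws in sample and smooths the trace.

To separate the causes, hold at about 0.1 mm/s for a few minutes, logging friction and normal force rapidly, then repeat with a plain oil.

1. A sawtooth of slow rises and sudden drops indicates stick-slip. It is real behaviour of the contact, so report its mean and amplitude. Fresh, thoroughly cleaned surfaces may reduce it.
2. A hold that settles to a stable mean suggests the ramp points are too short. Run in and clean the surfaces before loading, and allow several millimetres of sliding per point, which takes 30 seconds or more at 0.1 mm/s.
3. Irregular spikes with the food alone, often with normal force jumps, suggest particles entering the contact, even in a sample that looks uniform. Standardise stirring and loading, and average more loadings.

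If the food is an emulsion, a first-ramp dip followed by lower friction on later ramps may mean droplets are merging into a fat film. Check by microscopy, and use first ramps to represent the product.

Don't report the smoothed maximum, because it depends on your filter, while the raw maximum reflects one chance event. Use the mean or median of unsmoothed friction over a fixed speed window, with its spread across at least three fresh loadings. You can do that with your existing data.

If the slow region remains unrepeatable, show it but compare samples above 1 mm/s, which covers the speeds usually related to mouthfeel.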